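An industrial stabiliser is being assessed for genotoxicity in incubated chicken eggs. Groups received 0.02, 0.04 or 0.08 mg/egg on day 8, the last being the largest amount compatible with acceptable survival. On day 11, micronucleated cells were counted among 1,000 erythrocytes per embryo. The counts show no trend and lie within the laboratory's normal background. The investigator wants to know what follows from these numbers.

Every count comes from a surviving embryo. Let T be the highest dose leaving at least 40% alive, and let M be the lowest dose that would detectably increase micronuclei. A positive is observable only if T reaches M. Flat counts therefore have two explanations: the stabiliser is inactive, or T is smaller than M. The second deserves attention whenever strong toxicity occurs below 1 mg/egg, as it does here.

Repeating the same experiment leaves T unchanged. Moving the single application to day 9 can raise it by a factor of around two to ten, but the doses must rise with it. It follows that T must be measured again, searching beyond 0.8 mg/egg if solubility allows. Then test at least three doses up to the new T, include solvent and positive controls, and score six viable eggs per group on day 11.

Summing applications across days 8 to 10 can raise the total too, yet brings no proven gain in sensitivity. The day-9 shift is unexplained and known for few chemicals, so verify it by comparing your two values of T.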